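Practical experience is that acetate occupies the B site of Sec24, the COPII coat's cargo-binding subunit, in crystals grown in 500 mM acetate. It sits on the arginines that hold the carboxylates of p24-type export signals and the weak ligand 4-phenylbutyrate (4-PBA). Standard budding buffers contain about 110–160 mM acetate, over ten times a typical 4-PBA dose, so their main anion is a possible competitor for the site you are probing.

Such competition could weaken cargo capture and hide part of a drug's effect. However, acetate may instead bind too weakly to matter at assay concentrations.

Use chloride for B-site experiments. It supports ligand binding and coat-dependent budding, and in chloride, 10 mM 4-PBA roughly halves p24 packaging after correction for vesicle yield. This recommendation rests on successful use without a side-by-side comparison with acetate, so its benefit and cost are unknown.

1. Do the final membrane wash and the budding reaction in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. Permeabilizing and first washing cells in acetate is fine.
2. Use 500 mM NaCl in coat protein stocks for budding, and 160 mM NaCl in binding assays.
3. Match sodium 4-PBA with equimolar NaCl in control reactions.
4. For ligand soaks, transfer Sec23a/Sec24a/Sec22b crystals into 10% (w/v) PEG 4000, 600 mM NaCl and 50 mM Tris-HCl pH 7.9. Growing them in acetate is fine.

If you need acetate for B-site budding experiments, split three membrane batches between your buffer and a matched chloride version. Run each with 10 mM sodium 4-PBA or 10 mM NaCl, plus no-coat controls. Normalize p24 packaging to B-site-independent cargo, such as syntaxin 5 when using Sec24d. If acetate lowers baseline packaging or drug inhibition, use chloride, although a general anion effect could also explain the difference. If both buffers give matching baselines and clear, similar inhibition, keep acetate for that assay. If neither shows inhibition, troubleshoot.

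Acetate binding is known for human Sec24a crystals. Chloride works for Sec24a soaks and binding assays, and for Sec24d-driven budding from permeabilized CHO cells. Do not assume that other paralogs or yeast Sec24 are unaffected by acetate, or that another carboxylate, such as glutamate, is a safe substitute.

Keep acetate for routine vesicle preparation, where it works well. When your result depends on binding at the B site, use chloride.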